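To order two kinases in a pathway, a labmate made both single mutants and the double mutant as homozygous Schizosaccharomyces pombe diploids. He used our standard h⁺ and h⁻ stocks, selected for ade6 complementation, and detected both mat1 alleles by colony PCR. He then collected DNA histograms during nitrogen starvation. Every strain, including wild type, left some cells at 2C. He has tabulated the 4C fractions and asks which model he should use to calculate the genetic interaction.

No interaction model can rescue fractions whose denominators contain unknown numbers of cells unable to start meiosis. His cultures are likely to include cells expressing only P or only M, which mimic arrest, along with mated cells that mimic replication. Continued switching is the probable cause. The share affected is poorly known and need not match between strains, and PCR shows only that both alleles exist somewhere in the colony.

I would remake all four genotypes from prototrophic, nonswitching parents: mat1-P H1Δ17 linked to natMX, and mat1-M H1Δ17 linked to hphMX. Both parents need the relevant deletions, marked separately. After overnight mating on malt extract, he should select on yeast extract with both drugs and starve cultures grown from fresh colonies. Two-color map3 and mam1 promoter reporters will show whether individual cells express both types.

If rebuilding is impossible, he can add those reporters to his present strains and remeasure only small, double-positive cells. Either way, he should exclude clumps and verify meiosis microscopically before comparing the double mutant with the singles.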